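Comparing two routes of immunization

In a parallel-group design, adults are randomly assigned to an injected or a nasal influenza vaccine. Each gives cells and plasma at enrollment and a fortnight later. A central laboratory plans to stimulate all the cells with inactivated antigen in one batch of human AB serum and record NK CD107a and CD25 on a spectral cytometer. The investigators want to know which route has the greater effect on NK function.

Randomization cannot rescue an insensitive endpoint. Influenza antibodies in the shared serum drive both markers before anyone is vaccinated, so both arms may look flat. Specify two other endpoints.

The antibody endpoint is antigen-induced CD107a in a participant's later plasma minus that in their enrollment plasma, both tested on enrollment cells. Begin with split antigen for six hours, and keep the arms apart. A rise is plausible after injection but is not expected after nasal dosing.

The cellular endpoint is the between-visit change in antigen-induced IFN-γ at 18 hours. Measure it in 10% intact serum and in a protein G-depleted portion of that batch, subtracting antigen-free controls. The depleted portion shows the largely antibody-independent response. Report results by cytomegalovirus status, as carriers show little boost and can dilute an arm's average. CD25 is no substitute, because it follows IgG and type I interferon without detectable dependence on IL-2.

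Published findings are mixed, and later plasma sometimes lowers CD107a. Pilot both endpoints, including an IL-2 neutralization control for IFN-γ, before fixing the protocol.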